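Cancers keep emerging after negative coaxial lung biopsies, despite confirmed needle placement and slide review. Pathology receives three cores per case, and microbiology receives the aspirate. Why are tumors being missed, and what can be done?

The cores are probably missing tumor within the right lesion, and the aspirate that could catch some of those cancers all goes to microbiology. Three cores through a fixed coaxial needle follow almost the same track, so all may contain necrosis, fibrosis or inflammation beside the tumor.

Send part of the aspirate for a cell block, even when the cores look good. It detects fewer cancers than cores do, but catches different ones. After coring, if the patient is stable, attach a 10 mL syringe directly to the introducer and aspirate before withdrawing. No extra needle is needed. Put the culture portion in a sterile container first, with no fixative, and the rest in formalin, agreeing the split with both laboratories. Count malignancy in either specimen as positive. The gain is less certain for ground-glass lesions, so track how many cancers only the cell block finds.

Also compare the missed cases' needle images with contrast CT or PET and the original histology. Necrosis or organizing pneumonia suggests poor targeting within the mass. Normal lung suggests that the notch overshot or the lesion was pushed aside, even with the introducer correctly placed. If substantial tissue remains in the blocks, cut deeper levels, since reviewing existing slides cannot reveal tumor still in the wax.

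For future cases, aim for enhancing or FDG-avid tissue, the thickest wall of a cavity, or the solid part of a subsolid nodule. Rotate the notch and slightly change the angle or depth between cores where safe, allowing for the needle's throw. Rapid on-site assessment of smears or gentle core touch preparations lets you redirect while the introducer is still in place.

Finally, check what "negative" means in your reports. A specific benign diagnosis such as hamartoma is reassuring, but necrosis, nonspecific inflammation or normal lung from a suspicious lesion should count as nondiagnostic, and neither a negative cell block nor a positive culture excludes cancer. Review these cases jointly with radiology and pathology, including recent ones already discharged. High suspicion warrants prompt repeat biopsy, bronchoscopic sampling or resection, while lower suspicion warrants CT in about 6 to 12 weeks, with a named person responsible for follow-up.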